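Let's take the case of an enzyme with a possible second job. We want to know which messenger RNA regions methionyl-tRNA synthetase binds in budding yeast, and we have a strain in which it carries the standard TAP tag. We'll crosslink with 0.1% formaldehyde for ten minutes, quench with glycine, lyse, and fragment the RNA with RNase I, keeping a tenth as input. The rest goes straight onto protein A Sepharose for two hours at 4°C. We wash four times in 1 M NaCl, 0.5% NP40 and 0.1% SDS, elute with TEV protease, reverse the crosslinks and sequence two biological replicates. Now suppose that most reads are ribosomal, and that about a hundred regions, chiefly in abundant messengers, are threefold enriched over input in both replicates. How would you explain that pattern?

Sequencing reports any RNA that reaches your eluate, so first consider what holds the enzyme on the beads. The standard TAP tag consists of a calmodulin-binding peptide, a TEV site and the IgG-binding domains of protein A. It is captured by IgG. Your beads also carry protein A, and the lysate goes straight onto them with no antibody to bridge the two. As written, nothing specifically captures the synthetase.

That leaves RNA and crosslinked complexes sticking to the resin or tube. Your stringent washes will reduce this background, but without specific capture, whatever remains is essentially the whole sample. Some will leach off during the TEV incubation without any cleavage, and library amplification needs very little. Ribosomal reads would dominate, as they can even in a successful pull-down. Abundant messengers supply enough reads to pass an enrichment threshold, and differences in structure, ribosome association or stickiness can readily give threefold changes. Those biases repeat between replicates, and input cannot correct for them because it never met the beads.

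A synthetase could really associate with translating ribosomes, but this procedure would not select those complexes through the tag. I would expect an untagged strain to give much the same hundred regions.

The likeliest explanation is therefore reproducible bead background, which says nothing for or against messenger binding by the enzyme. Check which resin was actually used, and repeat with IgG Sepharose or IgG-coupled magnetic beads, processing an untagged strain alongside. Before sequencing, blot the input, flow-through and eluate to confirm capture and TEV-dependent release, using an antibody against the calmodulin-binding peptide or the enzyme, since cleavage removes the protein A portion. Treat regions as candidates only if they are enriched over both input and the untagged eluate.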